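Anyone choosing a nonresponsive control from a six-day test of an MTAP enzyme inhibitor might pick a highly sensitive cancer line. Although some lines respond by then, others take twelve days, perhaps because they initially make more of the target.

Similarly, prion-infected brain slices from ordinary mice look spared on a schedule adapted from slices that overproduce prion protein. Their neurons do die, but many weeks afterwards. In each case, the fastest material has set the cutoff for the slowest.

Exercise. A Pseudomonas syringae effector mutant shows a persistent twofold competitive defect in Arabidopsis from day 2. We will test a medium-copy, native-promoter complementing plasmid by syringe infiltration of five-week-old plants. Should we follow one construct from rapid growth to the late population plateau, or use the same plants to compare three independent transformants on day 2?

Solution. The second design lets a quick event, the defect, fix the deadline for a possibly slower one, so unfinished rescue would be scored as none. All three transformants could resemble the slow cell line or ordinary slices, and their agreement would lend confidence to a false negative.

Follow the time course. In bean, complementation that is undetectable at day 4 can appear complete by day 14. This is known for very few effectors, and those dates should not be copied to Arabidopsis. Use its wild-type growth curve to place harvests in rapid growth, at plateau onset and late in the plateau. Specify the last as primary, and confirm that the uncomplemented mutant is still attenuated there.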